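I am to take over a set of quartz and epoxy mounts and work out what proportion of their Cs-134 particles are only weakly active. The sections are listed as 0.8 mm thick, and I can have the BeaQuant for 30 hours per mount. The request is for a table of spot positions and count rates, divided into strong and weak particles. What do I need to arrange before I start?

The weak class is where I could go wrong. At this thickness, air pockets in the epoxy surface give faint hotspots of their own, so a table of everything above background could overstate that class. Shifting the mount would tell me nothing about them, because they would shift with it. I won't lean on energy spectra either, as they appear not to separate the two.

Above all, then, I need time on the polisher. Below roughly 100 µm, pocket hotspots all but disappear. I will aim comfortably under that, since the limit is only approximate.

I also need the raw event times, with the first hours intact. Thirty hours divided into 25 bins gives 72 minutes each. For each spot I will divide the count in every bin by the spot's total and plot the series. Cs-134 has a half-life of about two years, so decay is negligible and a steady particle should hover near one twenty-fifth. Pockets, on average, ramp up over about 4–10 hours and then flatten. Dust and electronic artifacts dwindle, and I may still see those after polishing. Both artifact types jump around much more than particles do.

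What if the owner wants one mount left thick? I can't take it for granted that its real grains will be steady. Before counting its weak spots, I will need curves from that same run for a few confirmed particles, faint ones among them, a few obvious pockets away from particles, and a piece of intact blank surface. That means booking the electron microscope, both for an overlay showing the voids and for elemental confirmation.

I will strike out a rising spot only if the pocket curves rise and the particle and blank curves are flat. Even then I will call it a probable artifact, because spot-by-spot accuracy has yet to be demonstrated. I will book the polisher first, and the detector after it.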